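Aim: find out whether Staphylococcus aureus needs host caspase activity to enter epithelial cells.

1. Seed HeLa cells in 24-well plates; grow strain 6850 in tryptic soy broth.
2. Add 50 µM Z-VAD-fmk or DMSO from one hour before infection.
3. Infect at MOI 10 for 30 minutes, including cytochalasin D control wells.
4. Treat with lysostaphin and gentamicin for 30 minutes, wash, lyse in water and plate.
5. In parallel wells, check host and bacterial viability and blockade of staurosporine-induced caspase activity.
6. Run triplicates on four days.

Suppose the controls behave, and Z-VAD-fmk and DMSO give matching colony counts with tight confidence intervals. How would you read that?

Matching counts are informative only if the colonies represent internalised bacteria and the inhibitor was working. Protection assays assume that extracellular organisms die promptly, which gentamicin alone might not achieve with adherent or clumped staphylococci in 30 minutes. Lysostaphin rapidly digests their walls, however, and a large fall with cytochalasin D would show that most of the signal depends on actin-driven uptake. Washing limits carryover of both agents, and S. aureus tolerates brief lysis of its host cells in water.

The assay also assumes that host membranes stay intact. Strain 6850 is strongly cytotoxic, so dying cells could admit antibiotic or detach, and Z-VAD-fmk might conceal reduced entry by rescuing them. Yet phagosomal escape, substantial replication and host death generally take hours, whereas this experiment ends about an hour after infection. The short window and normal host viability make such cancellation unlikely. The viability checks also argue against direct drug toxicity to either partner.

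Inadequate inhibition is another candidate, but an hour of pretreatment at 50 µM is a substantial exposure, and blockade of staurosporine-induced activity shows that the compound works in these cells. That check mainly reports executioner caspases, and Z-VAD-fmk inhibits some family members, notably caspase-2, less well. It also leaves non-catalytic roles untested. These points bound the claim without undermining it. Off-target effects would be more troubling had the counts differed, and saturation is unlikely to hide a requirement at MOI 10 over 30 minutes.

The result can be read with good confidence as a real negative: entry of strain 6850 into HeLa cells under these conditions does not require Z-VAD-sensitive caspase activity, and any contribution is probably no larger than the confidence intervals allow. The risk of a masked effect is low, so go ahead as planned.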